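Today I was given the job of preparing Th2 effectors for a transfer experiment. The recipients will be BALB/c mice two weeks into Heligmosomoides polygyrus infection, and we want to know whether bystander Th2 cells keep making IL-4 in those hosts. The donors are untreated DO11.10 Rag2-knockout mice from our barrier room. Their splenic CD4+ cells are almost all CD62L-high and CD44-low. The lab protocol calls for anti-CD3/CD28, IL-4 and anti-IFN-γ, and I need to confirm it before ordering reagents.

What matters for the culture is the history of the cells going into it. Th2 cells taken from a helminth-infected mouse are already primed, and restimulating them with anti-CD3/CD28 cuts the yield of ST2+ tissue-like cells that IL-2 and IL-33 would otherwise give. Here the infection is in the recipients. My donors have never met ovalbumin or worms, their cells look naive, and I want ordinary effectors. They need receptor stimulation and IL-4, so the lab protocol stands.

1. I will coat a 24-well plate with anti-CD3 at 2 µg/mL in PBS overnight in the cold room, and rinse it before use.
2. I will isolate splenic CD4+ cells by negative selection and check their purity with the clonotypic antibody KJ1-26.
3. Each well will receive 0.5 million cells in 1 mL of RPMI 1640 with 10% FBS, glutamine, antibiotics and 50 µM 2-mercaptoethanol.
4. I will add anti-CD28 at 2 µg/mL, IL-4 at 20 ng/mL, anti-IFN-γ at 10 µg/mL and IL-2 at 100 U/mL. One extra well will be grown under Th1 conditions as a staining reference.
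5. After three days, I will transfer the blasts to uncoated wells and feed them with IL-2 and IL-4, splitting as needed.
6. On day five, I will give a sample four hours of PMA, ionomycin and brefeldin A, and then stain for GATA3, IL-4 and IFN-γ. I want high GATA3, a clear IL-4+ population and little IFN-γ. Low ST2 would be no reason to reject the batch.
7. I will wash the remaining cells thoroughly, count the viable ones and resuspend them in sterile PBS for transfer.

I will save the day-five staining as the baseline for the KJ1-26+ cells that we recover later. The order can go in as written, and I will start the culture on day nine of the recipients' infection.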